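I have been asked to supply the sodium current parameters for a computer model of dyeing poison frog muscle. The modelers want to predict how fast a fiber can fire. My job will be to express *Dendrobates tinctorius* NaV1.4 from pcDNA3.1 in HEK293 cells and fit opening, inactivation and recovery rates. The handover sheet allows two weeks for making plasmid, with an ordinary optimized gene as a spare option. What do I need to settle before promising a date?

That gene in that vector stands out, because it recombines in *E. coli*, even after ordinary optimization. My spare option would probably waste a synthesis, and I cannot fit trustworthy rates from altered DNA. Maximally divergent recoding is known to give a stable, working version.

I'll test about ten clones normally and in an unstable-DNA strain at 30 °C, beside a stable control, digesting and fully sequencing after scale-up. If mine alone fails both, I'll order the same protein with as many bases changed as possible, supplier optimization off, and recheck it. I'll quote a date that allows for that synthesis.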